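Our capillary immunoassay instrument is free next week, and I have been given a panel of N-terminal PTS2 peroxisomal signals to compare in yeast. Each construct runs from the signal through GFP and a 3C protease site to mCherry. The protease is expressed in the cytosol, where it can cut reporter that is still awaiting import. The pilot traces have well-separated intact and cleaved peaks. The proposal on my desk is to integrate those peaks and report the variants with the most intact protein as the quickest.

Cleaner peaks will not tell me which side of the membrane the cut happened on. The PTS2 route also carries folded proteins and their partners, so 3C could enter while bound to the reporter and cleave it afterward. Sizing the products would then undercount import and compress the differences, just as a western blot would.

In this layout GFP keeps the signal and mCherry loses it, so mCherry's location records whether import or cleavage came first. I will book the confocal and image live cells with matched protease levels and constant, unsaturated settings. GFP will define the peroxisomes. After removing background, I will take B as their mean mCherry brightness divided by the cytosolic mean, then compute the imported fraction as f = Bv/(Bv + 1 − v). For glucose-grown cells, the peroxisomal volume share v is about 0.0085. I will rank by f, provided both pools are measurable and mCherry is punctate without protease.

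I have no direct evidence that 3C gets in. Running the same cultures on the capillary instrument will show whether intact protein falls short of f, as cutting inside would predict.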